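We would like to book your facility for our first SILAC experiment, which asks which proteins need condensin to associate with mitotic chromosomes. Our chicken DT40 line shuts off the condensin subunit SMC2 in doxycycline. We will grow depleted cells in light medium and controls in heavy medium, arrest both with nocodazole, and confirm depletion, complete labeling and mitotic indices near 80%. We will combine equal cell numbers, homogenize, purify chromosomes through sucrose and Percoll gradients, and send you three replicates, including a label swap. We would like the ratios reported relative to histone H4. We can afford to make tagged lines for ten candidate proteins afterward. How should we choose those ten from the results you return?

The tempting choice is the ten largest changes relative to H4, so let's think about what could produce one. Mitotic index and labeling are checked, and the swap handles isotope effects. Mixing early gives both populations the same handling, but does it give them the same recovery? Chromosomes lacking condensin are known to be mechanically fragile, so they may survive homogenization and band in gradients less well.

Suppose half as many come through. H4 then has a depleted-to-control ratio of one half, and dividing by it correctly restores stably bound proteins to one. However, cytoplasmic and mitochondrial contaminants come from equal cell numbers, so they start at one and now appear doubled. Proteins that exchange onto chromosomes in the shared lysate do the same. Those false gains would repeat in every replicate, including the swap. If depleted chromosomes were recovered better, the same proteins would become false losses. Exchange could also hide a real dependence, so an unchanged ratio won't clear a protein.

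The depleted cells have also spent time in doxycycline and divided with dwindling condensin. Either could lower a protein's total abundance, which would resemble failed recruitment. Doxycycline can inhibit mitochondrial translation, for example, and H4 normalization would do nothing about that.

Saving whole-cell lysate from each culture lets us check for that. Can the recovery bias also be handled afterward? Only if each protein behaves purely as chromatin or purely as background, and many will be partly both. Suppose half of a protein's control signal is chromosomal and half is carried along independently. If it leaves chromosomes completely without condensin, its raw ratio is one half. With H4 also at one half, we would report it as unchanged. We won't know those proportions, so no single divisor can be trusted to repair the ranking.

I can't predict how unequal recovery will be, but fragility makes it likely enough to change the preparation before you book. Purify light and heavy chromosomes separately under identical conditions, growing extra depleted cells to cover losses. Measure DNA in each preparation before adding SDS, then combine equal DNA masses. H4 should then need to correct only a small mixing error, and there is no shared lysate in which proteins can exchange. We will check that the raw core histone ratios are near one before normalizing.

From those data, set aside the condensin subunits and tag the ten proteins with the largest losses that recur in all three replicates, including the swap, and are not explained by lower whole-cell abundance.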